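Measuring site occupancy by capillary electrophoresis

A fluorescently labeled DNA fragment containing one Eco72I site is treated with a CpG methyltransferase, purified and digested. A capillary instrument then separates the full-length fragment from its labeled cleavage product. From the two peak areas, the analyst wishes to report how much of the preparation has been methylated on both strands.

Hemimethylated molecules contribute to both peaks. Given 1.8 units of Eco72I per pmol for 16 hours at 37 °C, around half are cleaved, regardless of which strand bears the methyl group. Unmethylated molecules are cleaved completely, and fully methylated ones scarcely at all. Equal peaks could therefore come from a preparation containing no fully methylated DNA.

To interpret the areas, build four synthetic standards with the fragment's flanking context, methylated on neither strand, the top, the bottom or both. Establish conditions that consume the first and spare the last. The middle two then supply h, the hemimethylated fraction cleaved. Measure it yourself, because one half is only a coarse gel estimate from short duplexes, and unit calculations cannot supply it.

Digest the sample to match, and divide the product area by the summed areas to obtain C. Approximately, C = N + hH, where N and H are the unmethylated and hemimethylated fractions. Report full methylation as lying between 1 − C/h, floored at zero, and 1 − C.

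A denaturing capillary also scores nicks in the labeled strand as cuts. Use a native separation when double-strand cleavage matters.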